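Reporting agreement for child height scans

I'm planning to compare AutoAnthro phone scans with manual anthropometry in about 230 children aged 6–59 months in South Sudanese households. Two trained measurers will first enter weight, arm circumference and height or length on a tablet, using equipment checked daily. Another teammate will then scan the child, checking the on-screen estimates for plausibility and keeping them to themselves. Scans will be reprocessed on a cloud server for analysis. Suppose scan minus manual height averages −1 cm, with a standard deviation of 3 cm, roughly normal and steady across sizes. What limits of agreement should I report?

Limits of agreement assume that neither method influences the other, and agreement would look too good if the measurers could copy the scanner's estimates. Here the manual values are entered before the scan exists, and the person scanning keeps the estimates private, so there is nothing to copy.

Because the differences are roughly normal and steady across sizes, the standard Bland–Altman calculation applies. The limits are the mean difference ± 1.96 standard deviations, or −1 ± 5.88 cm. With 230 children, the standard error of the mean difference is 3/√230, or about 0.20 cm. The standard error of each limit is about √3 times that, or 0.34 cm, giving a 95% confidence margin of roughly 0.7 cm. For about 95% of children, then, the scan should read between 7 cm shorter and 5 cm taller than the manual measurement.

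Report a bias of −1.0 cm (95% CI −1.4 to −0.6), with **95% limits of agreement of −6.9 cm (CI −7.6 to −6.2) to +4.9 cm (CI 4.2 to 5.6)**.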